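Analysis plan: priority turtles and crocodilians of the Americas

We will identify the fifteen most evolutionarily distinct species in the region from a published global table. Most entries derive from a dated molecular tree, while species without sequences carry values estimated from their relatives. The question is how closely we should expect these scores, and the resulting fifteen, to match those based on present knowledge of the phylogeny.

We expect tree-derived scores to change little and many imputed scores to fall, which could alter the fifteen. However, imputation can err in either direction depending on method, and findings vary between labs, so we will check each category separately.

All species will be rescored on taxonomically complete dated global trees as Σ(L/n), summing from root to tip, with L the branch length and n its descendant species count. Low-ranked imputed species will be included. We will compare the medians across trees with the published values and select on those medians.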